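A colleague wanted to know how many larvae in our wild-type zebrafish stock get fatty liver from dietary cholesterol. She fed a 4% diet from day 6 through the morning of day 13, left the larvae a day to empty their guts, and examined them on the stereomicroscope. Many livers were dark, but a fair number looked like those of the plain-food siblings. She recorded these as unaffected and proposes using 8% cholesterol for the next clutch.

The most useful change is a second day without food. Lipid droplets scatter transmitted light, and the resulting darkness becomes stronger and more uniform over about 48 hours of fasting. A single day offers little improvement over scoring fed larvae and can leave around a quarter of responders looking normal. Waiting may seem likely to use up liver fat, but over this period the signal grows. Fat might be arriving from other tissues, although that is unproven. Doubling the cholesterol will not substitute, because fed larvae can look clear even on 8%.

I would repeat the work as follows.

1. From day 6, feed 4% cholesterol by weight twice daily. Prepare the siblings' food identically, omitting the added cholesterol.
2. Give the final meal at 09:00 on day 13, and move both groups to clean water containing no food at 11:00.
3. Withhold all food on day 14 and the morning of day 15. Label the tanks so nobody feeds them.
4. At 11:00 on day 15, anesthetize and photograph the larvae without changing the lighting, exposure or white balance.
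5. Score each liver by eye, then calculate mean liver gray value divided by mean gray value of neighboring muscle. Smaller values indicate greater opacity.
6. Make sure the equally fasted controls are clear, since prolonged starvation can make a liver fatty. Verify lipid in a subset with Oil Red O or a droplet reporter.

The evidence for this schedule is slim, so she should also keep some larvae from each diet in separate wells, photograph them at 0, 24 and 48 hours, and adopt the time that best distinguishes the diets. Going longer has no established advantage.

Her report should call the result fasting-associated steatosis and give the fast's length. Darkness alone cannot tell her which lipid is present or whether there is inflammation or fibrosis.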